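Dear student,

A mouse geneticist would naturally assume that one good copy of a gene is enough for a control. Yet losing one copy of Ift88, which muscle stem cells need to build cilia, can already impair muscle repair. Beside such mice, those lacking both copies look less damaged than they are.

Yeast biologists meet something similar when testing whether the nutrient L-serine prolongs life. Its mirror image seems an ideal blank, but at high doses it too extends survival, for unknown reasons. Both controls travel partway with the treatment, and that distance vanishes from the answer. Now to your plan.

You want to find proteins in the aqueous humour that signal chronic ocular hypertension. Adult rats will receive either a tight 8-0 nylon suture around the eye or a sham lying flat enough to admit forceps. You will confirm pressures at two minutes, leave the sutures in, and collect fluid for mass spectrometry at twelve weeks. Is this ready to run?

Your reference animals also receive a milder version of the intervention, and whatever it does will be subtracted from your result. The flat loop is your single-copy mouse. Although pressure starts out normal, such a loop often doubles it within three to five weeks, even in adults, apparently by tightening. A useful marker could rise in both groups, and you would discard it.

So please change the sham first. Tie it very loosely, with visible gaps between thread and conjunctiva after the final throw, and redo any loop that lies flat. Because even loose loops sometimes raise pressure, measure every rat weekly, awake and at the same hour. Decide now which shams will supply fluid, for instance only those with at least 80% of readings below 20 mmHg.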